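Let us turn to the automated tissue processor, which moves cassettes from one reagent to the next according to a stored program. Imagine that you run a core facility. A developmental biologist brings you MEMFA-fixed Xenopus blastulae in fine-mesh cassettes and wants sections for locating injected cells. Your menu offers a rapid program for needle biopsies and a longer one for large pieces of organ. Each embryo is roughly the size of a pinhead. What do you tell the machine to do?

Write a custom program that holds the embryos in xylene for 12–16 hours. After a day in 70% ethanol, they should receive one hour of absolute ethanol, one hour of absolute isopropanol, the long xylene hold at room temperature, and just one hour of paraffin at 65°C. Time the run so that someone is there to embed them, since longer stays in hot wax have not been shown to help.

Why not press the biopsy button? That program assumes that small things clear quickly, and you have all learned that excess xylene makes a block brittle. Early frog embryos, however, are stuffed with yolk, and they are reported to slice better after overnight clearing. Perhaps solvent moves through yolk slowly, leaving alcohol where wax needs to go. Automating the transfers gives you no reason to ignore that possibility.

Remember that this is one laboratory's experience, with no established optimum. To test it on your instrument, divide a spare batch, change only the xylene hold, and compare the fraction of intact sections per embryo. Do not extend the rule to older, yolk-poor tissue.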